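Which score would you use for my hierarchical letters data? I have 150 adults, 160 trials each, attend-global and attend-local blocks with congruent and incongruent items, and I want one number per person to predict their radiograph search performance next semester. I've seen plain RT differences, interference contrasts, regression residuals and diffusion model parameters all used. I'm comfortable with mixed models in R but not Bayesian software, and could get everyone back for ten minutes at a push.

From these data I'd use each person's global advantage in log RT, but I'd also spend the ten minutes on a matching task. Attend-global/attend-local differences typically retest at only 0.3 to 0.4, even with good split-half reliability, probably because they reflect the person's state that day. That limits prediction next semester, and extra trials won't fix it.

A mixed model uses all the conditions, and the log scale reduces the influence of general slowness. Keep correct trials between about 200 and 2,000 ms, code level and congruency as -0.5 and 0.5 with local positive, and fit lmer(log(rt) ~ level * congruency + (level * congruency | id)). Each person's level slope from coef() is their score. If block order varied, add it and its interaction with level, since practice can masquerade as bias. If the fit is singular, drop the random interaction first.

A plain log RT difference will rank people almost identically and makes a good check. Interference contrasts suit a hypothesis about ignoring the irrelevant level, but are usually noisy with 40 trials per cell. Residuals ask about one level controlling for the other, which is better done in the final regression. I'd only use diffusion parameters if people clearly differ in trading speed for accuracy.

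At the recall, have people match figures to a reference with no level specified. Interleave 32 free-choice trials with 32 that have one correct match, and score preference as the mean of global (+1) and local (-1) free choices. This tends to retest nearer 0.7, though check your version in a subset if possible. It measures a different bias, so if your hypothesis concerns directed attention, repeat the 160 letter trials instead and average the sessions.

Estimate within-session reliability from repeated random split halves with Spearman-Brown correction. Fix one primary score before seeing the radiograph results, and include mean log RT as a covariate so that general speed can't explain the prediction.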